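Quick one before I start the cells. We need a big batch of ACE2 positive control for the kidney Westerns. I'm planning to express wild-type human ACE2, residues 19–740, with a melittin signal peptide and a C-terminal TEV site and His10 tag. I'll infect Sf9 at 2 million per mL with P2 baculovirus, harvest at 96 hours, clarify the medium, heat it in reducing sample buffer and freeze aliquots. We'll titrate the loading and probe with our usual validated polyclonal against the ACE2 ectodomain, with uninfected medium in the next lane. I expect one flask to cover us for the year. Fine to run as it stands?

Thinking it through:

I'd expect this to work. Residues 19 to 740 cover the ACE2 ectodomain and leave out the membrane anchor. Insect cells secrete this kind of construct well, and a Western needs only nanograms.

What would leave you with a useless batch? The most plausible cause is the late harvest. By 96 hours many infected cells are lysing and releasing proteases, including the viral cathepsin if your backbone retains it. The region near the C terminus could be clipped, taking the His tag with it. Does that matter here? Hardly. You aren't purifying on nickel or detecting the tag. Your polyclonal sees the ectodomain, and a trimmed end should leave most epitopes intact. Heavy breakdown seems much less likely, and your titration would reveal it.

Could the protein be inactive or lose its dimer? Perhaps, but you are denaturing and reducing it anyway. Prompt heating and frozen aliquots should also limit further proteolysis.

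Will it line up with the kidney band? Probably not exactly. It lacks the transmembrane segment and tail, and Sf9 glycans are smaller than mammalian ones. I'd expect roughly 90 to 100 kDa, against about 110 to 120 kDa for human kidney. That is fine for showing that the transfer and antibody worked.

Could something else in the medium mislead you? Uninfected medium doesn't contain viral proteins, so it is an imperfect negative. Still, a validated antibody giving a strong band at the expected size is persuasive enough for this purpose.

Is one flask enough? Even at a modest one milligram per litre, ten microlitres holds ten nanograms. A 50 mL culture would then supply thousands of lanes.

None of these risks looks serious for a blotting control, and I'm confident in the plan. Start the cells and run it as it stands. One flask should comfortably last the year.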